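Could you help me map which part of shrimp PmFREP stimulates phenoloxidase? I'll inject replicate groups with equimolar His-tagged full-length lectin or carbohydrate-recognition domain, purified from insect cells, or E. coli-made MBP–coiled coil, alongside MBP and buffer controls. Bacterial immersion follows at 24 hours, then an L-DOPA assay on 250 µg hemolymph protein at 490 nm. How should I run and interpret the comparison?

Mapping by truncation assumes that each fragment folds alone, so an inactive carbohydrate-recognition domain might simply be defective. Fibrinogen-related domains, however, are generally self-contained folding units, and insect cells support their disulfide formation when the protein is secreted. A soluble preparation with a clean size-exclusion peak is unlikely to be largely misfolded. Removing the coiled coil can still reduce oligomerization and binding avidity, so inactivity would show that the domain is insufficient alone, without showing that it is dispensable.

The E. coli product raises a different concern, because traces of lipopolysaccharide and peptidoglycan stimulate shrimp prophenoloxidase. The MBP group addresses this, provided it comes from the same strain and purification. Contamination would have to differ substantially between those two preparations to mimic activity, and comparable endotoxin readings would make that unlikely.

The L-DOPA assay is simplest with purified enzyme, whereas shrimp hemolymph protein is mostly hemocyanin, which can itself oxidize L-DOPA after detergent or protease treatment. With gentle, identical handling, this should be a shared background, and abundant hemocyanin makes 250 µg a reasonably stable basis for comparison.

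The comparison can proceed as designed. Doses should be matched by moles of subunit and injection volume, with the same bacterial immersion and sampling time for all groups. Hemolymph should be kept cold and assayed without trypsin or detergent, recording the linear rise at 490 nm minus an L-DOPA blank. Full-length lectin and the recognition domain are compared with buffer, and MBP–coiled coil with MBP. Once full-length protein shows stimulation, a fragment that exceeds its own control is sufficient to enhance phenoloxidase activity after challenge. If both do, each can contribute, and if neither does, the likeliest reading is that the linked, assembled protein is needed. Differences in magnitude across expression hosts are only approximate, and stimulation in the animal does not establish direct activation of the enzyme.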